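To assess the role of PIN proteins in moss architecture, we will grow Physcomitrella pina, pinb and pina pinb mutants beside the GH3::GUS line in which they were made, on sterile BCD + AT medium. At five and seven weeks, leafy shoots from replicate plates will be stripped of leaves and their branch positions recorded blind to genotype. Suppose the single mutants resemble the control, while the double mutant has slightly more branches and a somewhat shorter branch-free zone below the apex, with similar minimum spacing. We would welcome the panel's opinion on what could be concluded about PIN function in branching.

Let's walk through what these shoots are exposed to. We begin with the GH3::GUS background, where the insertion could conceivably affect growth. The reporter uses an auxin-responsive promoter to make GUS, so it does not add an auxin-conjugating enzyme, and all four lines carry it. Comparing against that parent removes the concern.

Next we have the medium. Ammonium tartrate supplies nitrogen, but it also favours chloronemal growth and can shift when leafy shoots appear. If the double mutant's shoots were older or longer, we might count more branches without any change in patterning. However, the medium is shared, we sample at two ages, and extra length alone would not readily explain a shorter branch-free zone. Expressing branch counts and positions per leaf node, as well as by length, will show whether size contributes.

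Then we strip the leaves. Wounding can trigger regeneration in moss, but that takes days, so it cannot create branches during scoring. We could knock off a few tiny buds, but losses would have to differ consistently between genotypes to produce this pattern, which is unlikely.

We can therefore conclude that PINA and PINB act redundantly and make a modest contribution to suppressing branches, including in the zone below the apex. They are not required for the basic pattern under these conditions, since both that zone and minimum spacing largely survive their loss. Other routes, possibly PINC or movement through plasmodesmata, could sustain the pattern, but this experiment does not identify which.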